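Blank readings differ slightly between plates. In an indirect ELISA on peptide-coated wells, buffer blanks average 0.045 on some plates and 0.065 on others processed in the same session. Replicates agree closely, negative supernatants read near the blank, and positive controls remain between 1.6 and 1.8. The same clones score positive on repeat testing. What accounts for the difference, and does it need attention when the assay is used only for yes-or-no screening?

A difference of 0.02 absorbance units is ordinary plate-to-plate variation, and it needs no troubleshooting for a yes-or-no screen. Both blanks are low, the gap is only about 1% of your positive signal, and the same clones score positive on repeat.

The likeliest cause is a small difference in timing, since plates handled in sequence rarely get identical incubations and substrate development. Slight differences in washing can also leave a little more conjugate on some plates. The plastic and liquid themselves account for much of a reading this low, so minor optical differences between plates contribute too.

Keep blanks and negative controls on every plate, and judge each plate against its own. An irrelevant hybridoma supernatant is the best negative because it includes both medium and mouse antibody. If your current cutoff works, keep it. Otherwise, a reasonable starting rule is three times the mean raw negative reading, or about 0.14 to 0.20 here, with a retest for anything close to the line. Avoid applying that ratio after blank subtraction, when the negatives are nearly zero. Likewise, the mean plus three standard deviations can be too permissive when replicates are very tight.

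If you'd like closer agreement, add substrate and stop solution in the same order and at the same pace, staggering plates by a fixed interval. With stopped TMB read at 450 nm, subtracting a reference reading at 570 or 620 nm removes much of the optical variation. Both steps are optional.

It would be worth investigating if blanks began climbing beyond about 0.1 to 0.15, replicates became scattered, or clones started switching between positive and negative. Fresh substrate and wash buffer, an extra wash and a check of the conjugate dilution would then be the first things to try. With the results you have, go ahead and pick your clones.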